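**Handout: interpreting pool sizes**

Seeing equal fluorescence in treated and untreated fly cells, a hasty reader concludes that an actin inhibitor leaves fluid uptake alone. In fact it slows both the entry and the exit of the fluorescent tracer, so treated cells catch up during a long incubation.

The same reader, finding many closely paired sister astrocytes in maturing mouse cortex, concludes that they are still dividing. Division has almost ended, and the pairs probably persist because they separate so slowly. Both errors treat the quantity present as a measure of arrivals, when departures have changed too.

**Exercise**

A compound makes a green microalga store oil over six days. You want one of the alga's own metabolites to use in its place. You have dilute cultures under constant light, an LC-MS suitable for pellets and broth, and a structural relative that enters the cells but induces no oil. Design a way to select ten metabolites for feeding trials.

**Solution**

The pellet is the pool, like the tracer in the fly cells or the stock of pairs. Synthesis fills it, while consumption and export drain it. Both examples involve slower draining, but faster draining is equally possible, and would make an actively produced metabolite look depleted. In dilute broth it might also escape automatic detection. Selecting pellet increases would then lose it.

Mammalian cell work gives limited evidence that a falling metabolite can reproduce a drug's effect, possibly because it is exported. Whether algae behave this way needs checking.

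Sample pellets and broth before oil accumulates, comparing baseline, vehicle, compound and relative. Retain decreases as well as increases. Give priority to metabolites changed by the compound alone, since responses shared with its relative are less likely to explain the oil. Integrate each in the raw broth data with no intensity cutoff, and promote those rising there. Feed the best ten at several doses, measuring oil and viability.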